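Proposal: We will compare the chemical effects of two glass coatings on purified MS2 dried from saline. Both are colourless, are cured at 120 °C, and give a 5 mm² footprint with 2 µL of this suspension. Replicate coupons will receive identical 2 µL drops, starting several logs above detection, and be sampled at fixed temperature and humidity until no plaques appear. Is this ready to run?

Review: Putting equal amounts on different surfaces makes me ask whether they will end up equally crowded. Dried virus stays detectable longer at more infectious units per wetted area, so a coating that beads a drop can appear protective through geometry alone. That requires the drops to cover different areas, however, and yours cover 5 mm² on both coatings. The same dose on the same footprint gives the same density, which therefore cannot explain any difference you find.

Go ahead with identical drops from one stock. State the density as dose divided by 5 mm², and report when each decay curve crosses a common detection limit, with confidence intervals.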